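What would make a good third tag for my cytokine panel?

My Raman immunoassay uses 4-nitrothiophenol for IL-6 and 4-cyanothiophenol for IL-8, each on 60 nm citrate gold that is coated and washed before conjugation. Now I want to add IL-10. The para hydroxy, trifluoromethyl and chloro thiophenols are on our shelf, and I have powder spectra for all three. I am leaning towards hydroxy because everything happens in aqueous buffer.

Try trifluoromethyl first, and hold chloro in reserve. Their Hammett σp values are 0.54 and 0.23, whereas hydroxy sits at −0.37, and that number is a better guide to dispersion than affinity for water.

Your particles repel one another because they are negatively charged. Some charge goes when thiol replaces citrate, but electron-withdrawing substituents, which have positive σp, keep the loss small. With a donor such as hydroxy, expect the gold to drop out rapidly.

Coat a fresh millilitre, buffered to pH 8.5 with 2 mM borate, using 2 µL of 2 mM reporter in acetonitrile. After five minutes of rotation, centrifuge and resuspend it in parallel with a tube lacking reporter. You want a red suspension and matching absorbances near 539 nm. This is worth verifying because the trend is drawn from only a small set of compounds.

Then record each tag's spectrum separately, paying attention to overlap between trifluoromethyl and the nitro band at 1336 cm⁻¹. If you cannot separate them, put chloro through the same tests.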